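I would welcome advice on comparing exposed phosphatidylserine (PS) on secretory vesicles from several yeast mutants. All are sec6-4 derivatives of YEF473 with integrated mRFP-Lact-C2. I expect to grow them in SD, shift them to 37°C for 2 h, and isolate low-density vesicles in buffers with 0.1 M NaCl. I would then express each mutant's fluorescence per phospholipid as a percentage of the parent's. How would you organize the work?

Your choice of SD matters most here. In that medium, vesicles entirely lacking PS give about two-thirds of the parent's value, so a mutant that looks mildly affected may have no exposed PS at all.

Use YPDA if you can, since its background is four to five times lower. Test each strain's survival through the temperature shift first. With Cdc50p-depleted sec6-4 lem3Δ crf1Δ cells, for example, expect about half to die in YPDA. SD mostly keeps that mutant alive, but it yields no low-density vesicles there.

Add a cho1Δ derivative, which cannot synthesize PS, to every medium you use, with 1 mM ethanolamine as needed for growth. This one additional preparation tells you what no PS looks like. Proceed only if the parent is clearly higher across replicates.

Then, ahead of any correction, read fluorescence per phospholipid for the parent, cho1Δ and the parent expressing the PS-binding-deficient Lact-C2-AAA, all with the same supplements. When both negatives are low, your direct comparison is fine. When both are similarly high, try (mutant − cho1Δ)/(parent − cho1Δ). This correction has yet to be validated. It relies on a common background and a linear probe response, and it amplifies noise. When the negatives disagree, change to rich medium, or give results against each baseline for strains that require SD.

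Why should vesicles without PS be so bright after growth in SD? The cause is unknown. They might carry more of some other material that binds the probe. Alternatively, the signal might be a quirk of cho1Δ cells, arising from altered lipids or extra free probe, which is why the second negative control is useful.

You can proceed without settling that. Run the survival test now, and grow every strain that passes in YPDA alongside the parent and both controls.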